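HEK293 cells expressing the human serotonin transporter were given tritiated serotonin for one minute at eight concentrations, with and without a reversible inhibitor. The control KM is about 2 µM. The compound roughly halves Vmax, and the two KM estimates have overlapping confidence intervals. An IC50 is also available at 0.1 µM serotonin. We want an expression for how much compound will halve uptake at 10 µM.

Carrying that IC50 over as a noncompetitive constant could overstate the amount needed about threefold. The resting transporter faces outward, but serotonin makes it accumulate facing inward, because the potassium-bound return is slowest. An inward-preferring inhibitor therefore gains potency.

Let Kic and Kiu be apparent inhibition constants for resting and saturated transporter. Then

v = Vmax[S]/{KM(1 + [I]/Kic) + [S](1 + [I]/Kiu)}.

Setting v to half its control value, with θ = [S]/(KM + [S]), gives

1/IC50 = (1 − θ)/Kic + θ/Kiu.

If Kiu = Kic/4, IC50 falls threefold between our concentrations. Yet with Vmax halved, KM falls by under 40%, which noisy uptake easily conceals.

So measure full inhibition curves in parallel at 0.1, 2 and 10 µM, with linear uptake and matched preincubation, and fit both constants. Calculate IC50(low)/IC50(high) with a confidence interval. Expect about 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition, with intermediate values suggesting mixed binding. Typical shifts rest on few compounds, so use your own measured value at 10 µM.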